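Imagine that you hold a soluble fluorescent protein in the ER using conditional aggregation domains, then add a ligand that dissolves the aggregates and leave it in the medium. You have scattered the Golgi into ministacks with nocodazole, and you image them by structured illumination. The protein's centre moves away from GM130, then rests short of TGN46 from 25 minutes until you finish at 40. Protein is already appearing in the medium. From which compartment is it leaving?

Notice that the ligand stays in the dish. As with biotin in RUSH, you have opened a tap, and cargo can keep entering the Golgi long after the first molecules have crossed it.

Now consider what a centre measures. It is Σfᵢxᵢ, each fraction times its position, summed. Put GM130 at zero and TGN46 at one. If a third of the protein has just arrived and two thirds is in the trans-Golgi network, the TGN, you read about 0.67. You would be pointing at a cisterna that might be nearly empty, and more images would only reinforce the error.

So first, and above all, wait longer. Chase for at least sixty minutes, until the ER is drained but the Golgi is still measurable. Cycloheximide curbs new synthesis, though the stored protein must still leave.

Second, add galactosyltransferase as a trans-Golgi landmark. Does cargo reach it and then pass it? Examine single stacks too, because widening profiles suggest a mixture.

Third, take plateau samples to immunogold electron microscopy. Orient more than fifteen stacks using GM130, and recognise the TGN as the tubules and vesicles beyond the final cisterna, since one marker can miss parts of it. Plot percentage gold per compartment. Peaks at both ends expose the average.

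Fourth, give your reporter a furin site that produces an obvious size shift, and blot cells and medium over time. Furin lives mainly in the TGN, so mostly intact protein inside and only cleaved protein outside supports passage. Intact protein outside could mean bypass, incomplete cutting or lysis.

You need imaging, ultrastructure and processing to agree, since furin also works downstream. Locating the actual bud takes correlative light and electron microscopy. Finally, influx is only the probable explanation, the evidence is largely from HeLa cells, and laboratories disagree, so test it in your system.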